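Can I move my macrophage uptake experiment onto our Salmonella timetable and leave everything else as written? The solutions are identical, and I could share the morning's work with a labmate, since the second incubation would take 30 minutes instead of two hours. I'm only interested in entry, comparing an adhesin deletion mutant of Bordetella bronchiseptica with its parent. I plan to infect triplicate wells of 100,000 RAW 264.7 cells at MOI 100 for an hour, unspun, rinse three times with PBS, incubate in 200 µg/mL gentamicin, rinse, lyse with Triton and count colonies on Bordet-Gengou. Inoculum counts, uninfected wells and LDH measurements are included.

An MOI of 100 puts ten million bacteria in each well, and the assay counts anything that survives gentamicin as internalised. Three rinses remove most free bacteria but leave those attached to cells or plastic. The second incubation has to kill these, and identical solutions do not guarantee identical killing rates in different species. Bordetella bronchiseptica can be less susceptible to gentamicin than Salmonella, so although 200 µg/mL is high, I cannot assume that 30 minutes is enough.

Suppose 100,000 bacteria remain outside after rinsing and one percent survive. That adds a thousand colonies, which could rival true entry in an unspun infection. This background would also differ between strains, because an adhesin mutant will probably leave fewer bacteria on the surface. A difference in attachment could then appear as a convincing, reproducible difference in entry.

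The existing controls would not expose that. Inoculum counts establish equal input, uninfected wells detect contamination, and LDH addresses the separate risk that damaged macrophages admit gentamicin. None measures extracellular killing. Triton exposure and the lack of a spin are unchanged, so neither bears on the choice of timetable.

There is a real attraction to the shorter incubation beyond sharing the work. It leaves less time for intracellular killing and cytotoxicity, bringing the count closer to entry itself. That makes it worth a small test, even with the wait for colonies.

I would not switch until I had run one killing check with both strains. I would expose the full inoculum to gentamicin in the same medium in macrophage-free wells, sample at 30 minutes and two hours, wash away the drug and plate on Bordet-Gengou. If 30 minutes leaves essentially no survivors of either strain, I would join the Salmonella timetable. If killing is complete only at two hours, I would keep the original incubation and share just the setup. If appreciable numbers survive even then, I would move to an antibiotic that passes the same test, trying polymyxin B first.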